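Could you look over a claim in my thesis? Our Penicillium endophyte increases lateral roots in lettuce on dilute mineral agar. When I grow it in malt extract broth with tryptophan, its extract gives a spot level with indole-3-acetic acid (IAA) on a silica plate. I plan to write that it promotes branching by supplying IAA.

First test the lettuce medium. Trichoderma can make IAA in rich broth yet none detectable in plant medium, despite added tryptophan. Whether your Penicillium does likewise needs checking.

Grow it in malt broth and liquid lettuce medium, each with and without 10 mM tryptophan, including uninoculated controls. Because other metabolites co-migrate, require spots to match IAA in position and colour and intensify with tryptophan. Then test the extracts on DR5::GUS auxin reporter seedlings against solvent and IAA controls. A positive confined to malt leaves your claim unsupported, although trace or root-induced production remains possible.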